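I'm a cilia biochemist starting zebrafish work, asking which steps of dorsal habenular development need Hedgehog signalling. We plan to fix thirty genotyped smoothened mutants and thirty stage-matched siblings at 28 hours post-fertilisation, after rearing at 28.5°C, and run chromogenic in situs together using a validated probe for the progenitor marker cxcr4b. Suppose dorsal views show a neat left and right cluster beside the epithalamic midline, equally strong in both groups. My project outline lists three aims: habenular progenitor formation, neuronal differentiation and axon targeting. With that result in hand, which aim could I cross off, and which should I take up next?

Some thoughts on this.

The obvious reading is that habenular progenitors form without Smoothened, which would send me on to differentiation. But could progenitor formation fail completely and still give this picture? It could if the stained cells were something else.

At 28 hours, habenular cxcr4b expression is only around its onset, and it is much clearer by about 36 hours. The gene is also expressed in other cell types, including newly forming neurons. The neighbouring pineal develops earlier, and its projection neurons sit in left and right clusters close to the midline. In a chromogenic dorsal view, I could easily mistake those for habenulae. Probe validation establishes which transcript is detected, but leaves the identity of the cells open. Early habenular neurogenesis also tends to lead on the left, so a neat pair this early does little to reassure me.

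Maternal Smoothened could alternatively mask an early requirement, although zygotic mutants have strong Hedgehog defects well before this stage, making that a smaller concern. Genotyping, stage matching and staining thirty of each together deal well with sampling and technical variation. None of that helps if the siblings have yet to develop the population being compared. Mutants that will never make habenular progenitors could then look entirely normal.

I think there is a substantial chance that these clusters are pineal or other neighbouring neurons. I am less sure of their identity than I am that this result cannot establish Hedgehog independence, so I would cross off no aim and take up progenitor formation next. Repeat the comparison at about 36 to 40 hours, pairing cxcr4b with a pineal marker such as otx5. If siblings show clear habenular domains outside the pineal and mutants lack them, the requirement probably lies at or before this step. If both have them, move on to differentiation.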